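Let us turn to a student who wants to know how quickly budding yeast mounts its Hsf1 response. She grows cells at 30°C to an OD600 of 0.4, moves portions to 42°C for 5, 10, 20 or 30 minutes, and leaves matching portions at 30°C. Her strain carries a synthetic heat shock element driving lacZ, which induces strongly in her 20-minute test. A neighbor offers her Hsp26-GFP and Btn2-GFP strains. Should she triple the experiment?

Think about when those extra strains would earn their place. Reporters that agree about heat can disagree about other stresses. The synthetic element may pick up peroxide and overlook glucose starvation, and the tagged proteins may behave the other way around. Someone surveying those stresses should build both kinds and test each against every treatment, because demanding agreement could erase both responses. That pattern has modest support and has not appeared consistently across laboratories, so you would check it with a pilot of your own.

Now look at her treatments. Every one is heat, applied to exponentially growing cells, and that is exactly the condition in which she has seen her reporter work. She is making no leap from one stress to another.

So she should go ahead with lacZ alone. She measures β-galactosidase activity per milligram of protein, divides each heated value by its 30°C partner, and plots the ratio against time, repeating with independent cultures. The curve tracks the buildup of reporter protein, and her neighbor's strains can stay frozen.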